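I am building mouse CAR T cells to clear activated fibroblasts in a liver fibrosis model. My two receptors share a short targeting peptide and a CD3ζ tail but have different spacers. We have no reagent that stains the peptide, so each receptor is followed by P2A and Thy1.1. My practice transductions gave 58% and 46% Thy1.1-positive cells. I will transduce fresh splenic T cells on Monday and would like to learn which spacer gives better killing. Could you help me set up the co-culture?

Your only evidence of expression is Thy1.1, which is a separate protein from the receptor. One construct can make plenty of marker while accumulating almost no CAR, even when its close relative is fine. Matching Thy1.1 percentages would then make a missing receptor look like a poor spacer. Nobody knows how often this happens, so check both constructs before you normalize.

1. Around day five, stain for Thy1.1, and wash and lyse about five million cells per construct. Include untransduced cells from the same spleen preparation, plus a proven CAR and marker-free versions if you have them.
2. Load equal protein on a reducing gel. Blot for the cytoplasmic region of CD3ζ, starting near 0.2 µg/mL, with an antibody that recognizes both the mouse chain and the version in your CAR. Detect GAPDH using a different host species and fluorescence channel, since small CARs can run beside it.
3. Find native CD3ζ near 16 kDa in every lane. The CAR is a heavier band absent from untransduced cells, at about 0.11 kDa per residue plus glycosylation. A much larger band may be uncleaved CAR-Thy1.1.
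4. From unsaturated bands, calculate (CAR ÷ GAPDH) ÷ Thy1.1-positive fraction. This is a rough measure of receptor per transduced cell, with no validated cutoff.

If the values are similar, add untransduced cells to match the Thy1.1 fractions and count only Thy1.1-positive cells as effectors. If they differ substantially, report the killing comparison as confounded.

A faint or absent CAR band alongside good Thy1.1 and native CD3ζ is an expression failure, which extra effectors cannot correct. Sequence that plasmid and try the receptor without P2A-Thy1.1. If expression and killing recover, compare both spacers without the marker, or move both to another format and blot again. Bear in mind that the blot shows total receptor and cannot prove that it reaches the surface.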